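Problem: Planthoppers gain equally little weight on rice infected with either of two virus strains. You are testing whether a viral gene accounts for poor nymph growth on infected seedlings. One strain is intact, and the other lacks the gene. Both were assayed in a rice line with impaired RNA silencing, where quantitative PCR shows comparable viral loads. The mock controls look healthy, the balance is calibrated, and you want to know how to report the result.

Matching weights can arise from one shared cause or from two different ones, because insects that eat little and insects that eat harmful sap both grow slowly. Impaired silencing can shift a plant between these states, so equal viral loads do not make this line a substitute for ordinary rice.

1. Set up mock and both infections in normal and impaired rice, checking loads again.
2. Record feeding electrically for 12 hours on separate insects. Compare phloem ingestion with matching mocks, overall and in each half.
3. Move weighed nymphs to healthy normal seedlings and reweigh later. Recovery means growing as fast as transferred mocks from the same line.
4. Score reduced ingestion plus recovery as deterrence, and sustained ingestion without recovery as probable toxicity. Leave anything else unclassified.
5. Match each score against intact virus in normal rice.

Report the gene as dispensable for triggering the effect only if the deletion reproduces that reference. A mechanism confined to intact virus in impaired rice suggests a latent activity. The evidence for switching comes from one aphid system, so these controls must establish whether it occurs in planthoppers.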